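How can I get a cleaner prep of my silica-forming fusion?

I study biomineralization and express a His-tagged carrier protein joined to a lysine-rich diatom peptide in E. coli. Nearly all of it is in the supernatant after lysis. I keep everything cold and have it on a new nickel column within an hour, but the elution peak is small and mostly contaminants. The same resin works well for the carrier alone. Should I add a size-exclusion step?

Best answer: Size exclusion cannot recover protein that the first column never caught. Blot your flow-through and wash. Fusions with basic peptides frequently end up there, however promptly you load. An inaccessible tag is one suspected reason.

Try N-lauroylsarcosine, also sold as sarkosyl. Break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. While the debris is still present, add 1 mL of 2% detergent in that buffer for every 9 mL of lysate. Leave it turning slowly at room temperature for 15–18 hours. Then spin (15,000 × g, 45 minutes, 4°C), filter, load and wash with the Tris and salt buffer. Run your gradient up to 500 mM imidazole with 0.2% sarkosyl, and dialyze thoroughly before making silica.

This mild treatment can give much more, and much cleaner, folded protein. It has not been tested widely or against nuclease or extra salt, so process half your lysate the old way. Compare eluted protein multiplied by fractional purity, and check that the peptide is intact and active.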